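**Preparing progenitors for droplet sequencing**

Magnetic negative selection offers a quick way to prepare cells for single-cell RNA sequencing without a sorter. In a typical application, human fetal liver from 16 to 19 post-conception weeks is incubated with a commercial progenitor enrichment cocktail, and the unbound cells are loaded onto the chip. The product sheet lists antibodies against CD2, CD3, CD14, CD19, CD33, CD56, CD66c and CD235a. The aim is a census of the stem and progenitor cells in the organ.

Choose a cocktail without CD66c and CD33 unless a pilot shows that they remove a negligible share of stem cells. Both antigens are widely expressed on liver CD34+ cells at this age, although experience with postnatal marrow would place CD66c on only a few granulocyte precursors. The magnet could retain much of the population under study, and sequencing cannot describe cells that never reach the chip.

Qualify the cocktail by flow cytometry on undepleted material.

1. Stain each cocktail target in a different channel, using the kit's clones where possible. Add CD34, CD38, CD45RA, CD90 and CD49f, with CD201 and GPI-80 if space permits.
2. Block Fc receptors and run adult blood mononuclear cells for comparison of intensity. Draw boundaries from fetal fluorescence-minus-one controls, since the bulk of the fetal cells may be stained.
3. Scale the data as asinh(x/cofactor), keeping background in a single peak. Combine equal numbers of live singlets per sample in one UMAP, and verify that several donors contribute to each fetal cluster.
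4. Inspect every target where stem markers converge within CD34+CD38−CD45RA− cells. Verify the overlap on two-parameter plots for each donor, noting brightness as well as frequency.
5. Divide the phenotypic stem cells positive for each target by all phenotypic stem cells. This predicted loss decides whether the antibody stays. Because bead capture need not match a fluorescence threshold, also count stem cells before and after a small separation.
6. Calculate input as the required events divided by the product of the rarest gate's frequency, viability, CD34 purity and recovery. Count double-negative cells directly, as they may be scarce.

Evidence for this expression pattern is narrow and gives no expected percentages. Investigate questionable staining with titration, an unmixing check and an alternative clone. Whether the captured cells are committed or can engraft remains a question for functional assays.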